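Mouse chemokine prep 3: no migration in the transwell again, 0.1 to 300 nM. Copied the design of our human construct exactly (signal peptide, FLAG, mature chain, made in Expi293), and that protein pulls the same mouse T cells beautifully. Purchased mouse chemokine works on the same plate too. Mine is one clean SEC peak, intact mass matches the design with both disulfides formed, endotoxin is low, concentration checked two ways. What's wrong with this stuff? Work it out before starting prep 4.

The N-terminal FLAG is very likely the problem. Chemokines activate their receptors by inserting the native N terminus into the binding pocket, and even one extra residue can abolish signaling. Your intact mass confirms that the tag is sitting right there. The human construct doesn't clear the design: the same tag in the same position can spare one ortholog and inactivate the other, since packing and charge around the terminus can differ even when function is conserved. The human prep may also contain some clipped, active material.

You can test this with prep 3:

1. Digest 20 to 50 µg with enterokinase light chain at room temperature, sampling at 2 hours, 6 hours and overnight. It cuts at the end of FLAG, leaving the native terminus provided there is no linker. It cuts poorly if the next residue is proline.
2. Check by intact mass for tag removal and internal cuts, then clean up on heparin or cation exchange.
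3. Repeat your dose range with digested, mock-digested and purchased protein, plus an enzyme-only control. Restored migration settles it.
4. On the same plate, mix excess tagged protein with a submaximal dose of the purchased one. Inhibition suggests that yours binds without activating, although no inhibition wouldn't clear the tag.

For prep 4, put the mature chain directly after the signal peptide. I'd leave it untagged and purify on heparin with a gradient up to about 1.5 M NaCl, followed by SEC. If you need a tag, put it at the C terminus on a short linker. That fusion could be inactive too, so test a small batch against untagged protein before scaling up. Confirm the new N terminus by mass, since signal peptidase can miscut and DPP4 trims many chemokines.

Before ordering, compare your mature sequence with the vendor's, because matching your design doesn't prove that the design has the right start or isoform. If it begins with glutamine, full activity may require pyroglutamate, so the digest could need glutaminyl cyclase treatment.

If protein with the correct terminus is still inactive, map the disulfides, since mass gives their number but not their pairing. The fallback is a SUMO fusion in E. coli, cleaved and refolded, with purchased chemokine covering experiments meanwhile.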